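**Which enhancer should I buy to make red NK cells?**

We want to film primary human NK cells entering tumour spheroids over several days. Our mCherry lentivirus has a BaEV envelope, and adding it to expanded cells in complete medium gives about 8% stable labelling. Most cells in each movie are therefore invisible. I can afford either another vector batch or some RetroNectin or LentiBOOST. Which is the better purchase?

Most people buy more vector or an enhancer, but both leave the medium too runny for efficient transduction. Buy methylcellulose instead. Using a viscometer at 37°C, find the concentration that brings the complete mixture to 3 centipoise, since the benefit falls on either side. Incubate cells and vector in it for 24 hours, then wash.

Labelling should rise around five- to eightfold without noticeable toxicity. That beats enhancers, and adding them gains nothing. Keep BaEV, because the effect seems to require abundant receptors. Few donors have been tested, so check against an unthickened well after nine days.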